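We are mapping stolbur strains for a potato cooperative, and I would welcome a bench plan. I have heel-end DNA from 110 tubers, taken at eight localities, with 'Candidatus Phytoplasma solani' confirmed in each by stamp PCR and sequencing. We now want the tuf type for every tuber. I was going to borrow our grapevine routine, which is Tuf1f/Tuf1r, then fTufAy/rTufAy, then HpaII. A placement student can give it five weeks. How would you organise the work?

Build a second amplification route into the schedule. Your routine can leave roughly four or five in ten infected beet roots untyped, whereas switching primers for the failures can close most of that gap. Those figures have a narrow basis and may not apply to potato, so let your first batch show what to expect.

1. Buy fusAF1, fusAF2, tufBR1 and TaiI along with your usual reagents, and obtain tuf-a, tuf-b and tuf-d reference DNA.

2. Run the grapevine PCR. Try 25 µL reactions containing 20 ng template and each primer at 0.4 µM, carrying 1 µL of a 1:30 dilution into round two. Look for the product near 940 bp on 1% agarose.

3. Send every negative or barely visible sample directly to the other system. Use the tuber DNA as template for fusAF1/tufBR1, and follow with a semi-nested fusAF2/tufBR1 round. If you have no cycling programme, set annealing by gradient with a positive control. Give this step priority over repeats and fresh extractions. Whether dilution or cleanup would work equally well is unknown.

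4. Split each product between HpaII at 37°C and TaiI at 65°C. Without TaiI, tuf-d would appear on your map as tuf-b. Resolve the fragments on 8% polyacrylamide, matching samples to references from the same primer system because product sizes differ.

5. Sequence tuf-b products to distinguish b1 from b2, taking first those with stamp sequences in the nettle-associated tuf-a cluster.

6. Verify the map by sequencing an example of each multilocus genotype and a few randomly chosen tubers per locality. Cut longer sequences down to the fTufAy/rTufAy interval for alignment. Re-examine tuf-d calls whose stamp genotype is not STOL.

7. Tell the cooperative how many tubers each route typed. Plot those that failed both as stamp-only genotypes, since omitting them could hide some of the diversity.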